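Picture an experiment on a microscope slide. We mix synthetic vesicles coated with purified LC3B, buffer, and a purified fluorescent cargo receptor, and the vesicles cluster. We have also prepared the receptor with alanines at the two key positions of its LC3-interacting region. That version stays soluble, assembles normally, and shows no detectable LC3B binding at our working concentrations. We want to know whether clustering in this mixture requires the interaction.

Is that mutant good enough? In a human cell, you would hesitate, because a receptor that has lost LC3B might still work through the other five ATG8s. There you would also delete the core with its C-terminal flank and screen both constructs across the family.

But look at what we put on the slide. LC3B is the only ATG8 present, and we have checked that interaction. No relative is available to take over. So go ahead with the two alanines, match the receptor concentrations, include uncoated vesicles, and compare clustering.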